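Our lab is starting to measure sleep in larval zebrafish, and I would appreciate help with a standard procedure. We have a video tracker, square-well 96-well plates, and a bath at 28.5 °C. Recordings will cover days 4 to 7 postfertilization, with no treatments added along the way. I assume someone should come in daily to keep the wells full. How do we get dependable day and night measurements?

Plan on closing the wells with clear qPCR adhesive film for the whole run. Although this looks likely to suffocate the larvae, they tolerate it in practice. Daily refilling disturbs them and still leaves a cycle of rising and falling salinity. That cycle might account for the weaker behavior reported in open plates, though the link is untested.

1. Load single larvae on the fourth evening, bringing the medium to rim height. Include extras, since some wells will be lost.
2. Wipe the rims dry, apply the film from one side, and press it around each well.
3. Mark wells containing air for exclusion, because bubbles interfere with detection.
4. With the film in place, verify movement thresholds against both lit and dark footage.
5. Monitor from outside the box. Do not feed or change the medium.
6. Afterward, examine the fish and reject additional wells with bubbles or leaks.
7. Count inactivity lasting at least one minute as sleep, and plot each day and night.

Controls should stay rhythmic and lively through the last day. Otherwise, review health, temperature, and adhesion, and run sealed and refilled siblings side by side.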